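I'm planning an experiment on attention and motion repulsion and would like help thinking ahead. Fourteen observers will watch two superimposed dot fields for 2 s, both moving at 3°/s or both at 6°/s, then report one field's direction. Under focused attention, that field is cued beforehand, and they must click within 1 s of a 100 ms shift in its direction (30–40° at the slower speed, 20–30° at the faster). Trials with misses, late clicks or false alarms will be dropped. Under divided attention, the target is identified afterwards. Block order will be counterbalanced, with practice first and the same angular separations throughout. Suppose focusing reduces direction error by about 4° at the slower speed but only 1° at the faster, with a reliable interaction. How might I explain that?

One possibility is that the detection task demands more attention at one speed. The smaller angular shifts at the faster speed work against this, since direction changes are generally easier to see as slow motion speeds up. Over 100 ms, the mid-range shifts displace dots from their original paths by roughly 0.18° and 0.26°, so both are of similar size and both require continuous monitoring. Removing three quarters of the attention effect would probably take a conspicuous mismatch in difficulty. That seems unlikely, and hit and false-alarm rates would reveal it.

Dropping failed trials could also favour the focused condition, but an interaction requires that advantage to differ between speeds. If an extra 10% of trials were dropped at one speed, they would need roughly 30° more error to explain the 3° gap. This is implausible for repulsion measured as signed bias.

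The more important consideration is how much error is available to remove. Motion repulsion generally weakens as speed increases, and attention that reduces the competing field's influence should help most where that influence is strongest. For illustration, reductions from 12° to 8° and from 3° to 2° give exactly this interaction with the same proportional benefit.

The likeliest explanation is therefore that focusing reduces repulsion, and that slower motion produces more repulsion for it to reduce. The divided-attention errors should then be larger at 3°/s, which can be checked directly. Attention itself should be described as more effective at the slower speed only if the proportional reduction is also greater.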